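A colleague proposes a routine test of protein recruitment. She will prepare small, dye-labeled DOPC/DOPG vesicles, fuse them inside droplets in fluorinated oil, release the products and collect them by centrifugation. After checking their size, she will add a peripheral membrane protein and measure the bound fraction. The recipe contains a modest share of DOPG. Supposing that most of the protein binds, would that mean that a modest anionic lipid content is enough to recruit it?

Review: It would show binding to the finished vesicles, which may be far more anionic than the recipe implies. When 84:15:1 DOPC/DOPG/rhodamine-PE is fused in FC-40 with Krytox and PEG–PFPE, released and pelleted, DOPC and dye are retained about a third as well as DOPG. A nominal 15% DOPG then works out at roughly 35%, and a size check will not reveal it. With other mixes, oils or surfactants, the shift needs checking afresh.

Please add an LC-MS/MS comparison of the product and starting mix, with EquiSPLASH internal standards at 0.05 μg/mL per lipid. For each lipid, divide the final standardized signal by the initial one and normalize to DOPG, giving r. Unchanged ratios need no correction.

If they differ, the first thing to try is more of the poorly retained lipids, using xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ) to turn target fractions t into starting fractions x. Remeasure that pilot's composition, size and count, as less DOPG may reduce fusion. Base the recruitment claim on the DOPG content measured in the vesicles actually used.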